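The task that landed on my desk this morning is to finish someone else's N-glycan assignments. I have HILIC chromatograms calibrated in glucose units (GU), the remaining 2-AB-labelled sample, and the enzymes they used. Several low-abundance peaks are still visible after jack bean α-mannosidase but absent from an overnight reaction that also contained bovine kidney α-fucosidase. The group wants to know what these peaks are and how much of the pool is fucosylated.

I should run a separate β-N-acetylglucosaminidase digest and check masses before attributing any of these peaks to fucose. That activity can contaminate bovine kidney fucosidase at levels reaching about 0.2%. It seems sufficient, overnight, to take terminal GlcNAc off a minor glycan and leave it open to mannosidase. Taking the disappearance at face value could thus turn hybrid or truncated complex glycans into false fucose assignments.

I will start with the certificates, noting any glucosaminidase, mannosidase or galactosidase side activity and widening my candidates accordingly. Then I will divide the sample, keeping one part untouched and giving the others glucosaminidase, mannosidase or fucosidase singly. A peak that yields to the first and at least partly resists the second has terminal GlcNAc, although it might have fucose too.

Next I will locate the products. Man3GlcNAc2, Man4GlcNAc2 and Man5GlcNAc2 bearing one additional GlcNAc run near 5.0, 5.7 and 6.7 GU, and uncapping brings them to around 4.3, 5.2 and 6.2. Core fucose loss gives a similar step, and either route can end near 2.6 GU in the mixed reaction.

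That is why mass spectrometry has the final say. Fucose adds 146.06 Da and GlcNAc adds 203.08 Da, and I will only pursue linkage where fucose turns up.

Finally, since direct evidence for the contaminant's role is lacking, I will try the inherited fucosidase on a GlcNAc-terminated standard without fucose, copying the original substrate quantity, dose and time. If the standard loses GlcNAc, I will change to a recombinant enzyme, or shorten the reaction while confirming that a fucosylated standard is still cleaved.

Until then, I will flag the peaks as possibly GlcNAc-terminated and possibly lost through side activity, and omit them from the fucose total. I will quantify them before digestion, as mannosidase can take anything from a modest fraction to most of their area.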